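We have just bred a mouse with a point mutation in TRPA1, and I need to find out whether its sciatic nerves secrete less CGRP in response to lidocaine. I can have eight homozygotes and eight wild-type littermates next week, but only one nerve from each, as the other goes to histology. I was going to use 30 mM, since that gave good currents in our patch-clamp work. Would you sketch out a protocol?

Put all sixteen nerves into 10 mM lidocaine. Your patch-clamp dose could make a dead channel look healthy: at 30 mM, wild-type secretion goes down while channel-independent secretion, partly from internal calcium stores, comes up. Even removing both TRPA1 and TRPV1 is concealed. At 10 mM, a nonfunctional TRPA1 should cost you upwards of 90% of the response.

1. Make carbogen-gassed synthetic interstitial fluid (SIF) with 1.5 mM calcium.
2. Add lidocaine hydrochloride monohydrate to a portion at 2.89 mg/mL, and check that the pH is 7.4.
3. Rinse the nerves in SIF for 30 minutes at 32°C.
4. Keeping that temperature, give each a single run of SIF, SIF, lidocaine and SIF, for five minutes apiece.
5. Run the ELISA, deduct fraction two from fraction three, and compare genotypes by Mann–Whitney test.

A milder drop would suggest partial function. The evidence covers only these two concentrations, so 10 mM is not a proven optimum. If spare double-knockout nerves become available, verify that your solution evokes nothing from them.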